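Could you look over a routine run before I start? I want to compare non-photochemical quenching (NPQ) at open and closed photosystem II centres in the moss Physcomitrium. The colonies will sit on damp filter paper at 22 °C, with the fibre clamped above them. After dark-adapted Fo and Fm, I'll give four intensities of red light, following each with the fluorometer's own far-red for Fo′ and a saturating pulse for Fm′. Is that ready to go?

Your baseline and your treated reading are collected with the apparatus in different operating states. Whenever that happens, any change in the apparatus is folded into the apparent response, and it matters most when the answer comes from a narrow gap between large signals.

For you, that gap is Fo − Fo′, and only Fo′ is recorded with far-red on. In some fluorometers, including the MINI-PAM-II, the internal far-red can raise the measuring-light intensity. This lifts Fo′, so your moss would seem to quench less at open centres than it does. I can only suspect this of your instrument, but it is quick to test.

Before the run, put an inert fluorescent standard under the fibre and record it with far-red on and off, at the settings you'll use for the moss. The on/off ratio is g. Look for additive offsets with a non-fluorescent blank as well. If nothing changes, no far-red correction is needed. If g exceeds one, divide all far-red readings by it before subtracting photosystem I fluorescence and calculating NPQ.

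Also add five minutes of recovery, with a pulse every 30 seconds and F′ read immediately before each. Regress Fm/F′ − 1 on Fm/Fm′ − 1, colony by colony, keeping only points where centres are almost fully and equally open. The slope estimates the open-to-closed ratio from nearly simultaneous readings, and should agree with the ratio from your corrected Fo′.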